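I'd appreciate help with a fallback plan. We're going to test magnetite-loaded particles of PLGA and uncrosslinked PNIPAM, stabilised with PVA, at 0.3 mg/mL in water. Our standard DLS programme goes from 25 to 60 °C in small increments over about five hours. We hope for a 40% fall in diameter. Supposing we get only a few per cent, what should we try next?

Your programme gives a structure that can rebuild itself just one speed at which to do so. When rebuilding stops short of equilibrium, a different speed can leave a different product.

In these blends, slow passage through 32–35 °C leaves large particles, maybe because fewer globules form. Five hours of warming could therefore mask a strong response and send you off reformulating needlessly. Extending the holds is unlikely to reveal it.

Change the heating rate first, since the hot diameter depends on it. Return to 25 °C, verify the starting size, and jump to 60 °C at a minimum of about 10 °C/min. Read five times after 30 seconds, and repeat for three cycles. Report that reduction with the actual rate, keeping stepped runs for locating the transition. Revisit the formulation only if the jump also does little.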